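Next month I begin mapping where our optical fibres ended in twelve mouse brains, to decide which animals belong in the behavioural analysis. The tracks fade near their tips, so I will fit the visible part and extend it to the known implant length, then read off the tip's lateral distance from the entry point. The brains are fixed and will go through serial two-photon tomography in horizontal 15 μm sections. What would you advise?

Embed each brain with 90 μm fluorescent agarose spheres, a few hundred per plane. Each spans several sections with an unchanging lateral centre. Set every matched centre's displacement equal to the difference between its planes' offsets, solve the whole system by weighted least squares with one offset zeroed, and subtract the offsets before extrapolating.

Otherwise you could exclude the wrong animals. Planes that look aligned locally can creep predominantly one way, angling tracks and misplacing tips by up to a few hundred microns. Only one instrument underlies that number, so plot your own offsets against depth.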